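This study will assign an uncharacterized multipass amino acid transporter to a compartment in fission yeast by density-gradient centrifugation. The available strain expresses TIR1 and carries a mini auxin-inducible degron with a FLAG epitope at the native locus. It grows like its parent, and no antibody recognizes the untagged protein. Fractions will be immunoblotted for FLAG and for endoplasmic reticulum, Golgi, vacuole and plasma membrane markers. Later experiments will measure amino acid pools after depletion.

A gradient reports where the bulk of the tagged molecules lie, whether or not they function there. A degron can leave most of a multipass protein in early secretory membranes while a minor delivered pool supports growth. Replicate gradients would then agree on the wrong compartment.

The primary analysis will therefore use a second strain carrying FLAG alone, with the same parent, insertion site, linker and untranslated region. Both strains will be fractionated in parallel without auxin. For each marker, we will sum background-subtracted FLAG signal across its peak fractions and divide by the gradient total. Longer exposures will be examined for minor pools, and band proportions for altered processing.

If the strains differ more than independent clones do, the FLAG-only assignment will stand provisionally. Mass spectrometry of untagged fractions will test it, particularly because evidence for this artifact is limited to one protein.

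Depletion will require normal untreated behavior, efficient degradation, degron-free rescue and confirmation by independent knockdown. Amino acid measurements will include untreated degron and auxin-treated parental controls.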